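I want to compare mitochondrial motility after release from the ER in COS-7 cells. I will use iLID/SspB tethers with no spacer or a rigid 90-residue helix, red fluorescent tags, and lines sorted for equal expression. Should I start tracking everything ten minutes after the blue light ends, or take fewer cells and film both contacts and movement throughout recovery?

Unequal expression would normally be my first question, but your sorting covers that.

Your constructs share a switch, yet differ in how far they can stretch between two membranes. Extra reach probably lets more bridges form across a wider area, and such an attachment can linger after individual bridges begin to let go.

At ER–plasma membrane contacts, longer rigid spacers give faster formation, larger contacts, slower dissolution and a higher residual plateau, the reverse of what effective concentration suggests. For mitochondria this is only a suspicion. If it holds, your long-spacer organelles will be more tethered at ten minutes, and you could mistake that for a lasting transport defect.

Film the whole recovery. Give both lines identical illumination, then follow contact area with wavelengths that leave iLID inactive. Fit each decay with its plateau free, and compare the half-times and the fractions of induced area remaining. A slower fall or higher plateau with the helix would show that the effect carries over. Extend the film until the area is stable, and count movement as occurring after release only in cells that have regained their own baseline.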